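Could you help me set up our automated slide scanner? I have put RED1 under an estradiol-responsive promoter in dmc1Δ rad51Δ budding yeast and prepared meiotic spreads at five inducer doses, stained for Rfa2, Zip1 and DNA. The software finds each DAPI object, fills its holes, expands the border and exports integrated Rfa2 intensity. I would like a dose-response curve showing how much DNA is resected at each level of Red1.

First, turn off hole filling and border expansion. RPA forms large clumps in DAPI-poor areas, more often as Red1 falls, so those settings could build a dose response out of clumps. They appear even in rad50S cells, whose breaks go unresected.

1. Scan a rad50S version at every dose, selecting Zip1-positive nuclei sampled before spindles separate.
2. Use those images to set large-area and low-DAPI cutoffs for clumps, then apply them blind throughout.
3. Export the fraction of nuclei with clumps, from at least 100 per condition.
4. In every nucleus, including those with clumps, sum Rfa2 on chromatin outside clumps and subtract retained area times background per pixel.

This masking is an unvalidated precaution. Infer nothing about resection from the images unless rad50S drops near baseline and the curve survives modest cutoff changes.

For tract length, run a hotspot Southern blot at each dose. Long tracts destroy restriction sites, giving bands above the parental fragment. Plot their fraction of lane signal, minus the time-zero fraction.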